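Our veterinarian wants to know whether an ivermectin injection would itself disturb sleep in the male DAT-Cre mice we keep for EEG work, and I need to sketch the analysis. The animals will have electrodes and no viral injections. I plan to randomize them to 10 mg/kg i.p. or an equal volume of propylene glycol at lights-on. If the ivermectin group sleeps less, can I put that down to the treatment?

These data will come from scoring EEG and muscle activity in short epochs, then adding up each mouse's time in wake, NREM and REM. Both groups will share the handling, solvent and injection hour, so the only systematic difference between their totals will be ivermectin.

The strain and dose remind me of a problem in GluCl silencing experiments. There, 10 mg/kg increases waking and reduces both kinds of sleep even without a functional channel, and a vehicle comparison can wrongly assign that to the targeted neurons. For that kind of work I would begin at 5 mg/kg and follow equally dosed β-only mice for the whole recording.

But my mice get no virus, and the veterinarian is asking about the drug. There is no silencing to separate out, and ivermectin's own action is exactly what I want to measure. A β-only group would add nothing, while a lower dose would answer a different question.

I will keep the two groups, estimate ivermectin minus vehicle with confidence intervals, and report any clear sleep loss as a drug effect.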